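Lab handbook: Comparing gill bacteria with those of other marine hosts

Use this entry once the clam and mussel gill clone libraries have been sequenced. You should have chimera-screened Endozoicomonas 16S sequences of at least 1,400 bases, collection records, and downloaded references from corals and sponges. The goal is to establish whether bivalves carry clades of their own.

1. Align everything with individual 16S copies from complete genomes. Endozoicomonas can carry divergent copies, so a pooled tree may scatter one symbiont across several clades.

2. Locate blocks that separate copies within a strain and reappear in other strains. Genomes are essential here because gill clones cannot distinguish copies from coexisting strains, and no identity cutoff is established.

3. Type every clone and download at those positions, shelving unclear cases. Untyped references would reintroduce the mixture.

4. Retain the type best represented among references, and record losses by host. Perhaps a third may go, and uneven losses can distort host patterns. Analyze any other abundant type separately.

5. Realign with Hahella and Zooshikella so that the trees can be rooted.

6. Run likelihood and parsimony with 1,000 bootstraps each, and Bayesian inference to convergence. All three matter because around two-thirds of splits can differ even within one type.

7. Report only bivalve clades retained in the strict consensus. Favor those spanning several animals and sites, since a local cluster may reflect location alone.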